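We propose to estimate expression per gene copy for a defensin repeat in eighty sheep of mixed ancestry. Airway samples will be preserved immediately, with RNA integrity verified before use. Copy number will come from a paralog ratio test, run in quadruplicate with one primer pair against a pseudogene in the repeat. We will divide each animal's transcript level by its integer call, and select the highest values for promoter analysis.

RNA decay would be most reviewers' concern, but the integrity checks address it.

My concern is that the denominator is a sum whose components are all assumed to respond. Where recognition varies among them, silent components lower the total consistently. In probe-based single-cell RNA assays, some probes yield almost nothing, possibly through poor binding, and genes with fewer working probes read low.

Here the silent component would be a pseudogene copy with a primer-site variant, beside a perfectly active gene. Human ratio tests can miss such a copy entirely while giving tight, repeatable integers. Whether this sheep assay does so needs checking. Dividing by three instead of four would inflate expression per copy by a third, favouring that animal for promoter analysis.

Please trade some replication for two additional tests in functional genes, with distinct primer sites and reference loci. Apply them to all eighty animals, and resolve one-copy disagreements before dividing. Any unconfirmed three should appear as “3 detected, 4 not excluded”, with expression calculated for both values.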